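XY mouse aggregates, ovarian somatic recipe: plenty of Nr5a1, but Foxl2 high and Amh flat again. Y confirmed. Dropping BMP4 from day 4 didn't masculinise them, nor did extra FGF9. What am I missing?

Most likely you're missing a WNT inhibitor. The recipe was built to make granulosa cells, even from XY lines, and WNT/beta-catenin can hold them on the ovarian path despite added FGF9.

On day 4, change to 20 µM IWR-1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KSR. Put the BMP4 back: despite its pro-ovarian role in embryos, Sertoli-like cells form in its presence, so you needn't block it. Keep the early CHIR step, which you need for mesoderm and Nr5a1 induction. Run a vehicle control and check that Axin2 falls. The customary 2 µM IWR-1 may be too little, and the minimum dose is unknown, so include 20 µM in any titration. Read out around day 8, as day 6 is too early. If the response is weak, try starting on days 3 and 5, though blocking too early may cost you Nr5a1 cells.

If that fails, I'd suspect weak or late Sry, which has only about a six-hour window to act in the embryo. Keep PD0325901 and retinoic acid for days 2 to 4, but wash them out thoroughly, because MEK inhibition blunts the FGF9 response and lingering retinoic acid opposes Sertoli fate.

The line itself comes third. A Y doesn't guarantee adequate Sry expression, and C57BL/6 backgrounds are particularly prone to sex reversal. Run a second XY line alongside, ideally a 129/B6 hybrid. If you confirmed the Y by bulk PCR, check for XO cells by FISH.

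The quickest way to separate these is qPCR for Sry, Sox9, Wnt4 and Foxl2 every 12 hours from day 4 to day 8, preferably on sorted cells, with E11.5 XY gonad as a control. Include no-RT controls, since Sry primers readily amplify genomic DNA. Sry followed by transient Sox9 points to failed maintenance, which IWR-1 should help. Absent Sry, or Sry arriving after Foxl2, points to induction timing or the line. Score success by SOX9 and GATA4 co-staining with AMH up and FOXL2 down. Stain for PAX8 too, since PAX8-positive supporting-like cells also express SOX9 and can inflate your count.

If nothing shifts, induce Sox9 with doxycycline as Nr5a1 appears. If you mainly need a working niche, use E12.5 testis somatic cells meanwhile.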